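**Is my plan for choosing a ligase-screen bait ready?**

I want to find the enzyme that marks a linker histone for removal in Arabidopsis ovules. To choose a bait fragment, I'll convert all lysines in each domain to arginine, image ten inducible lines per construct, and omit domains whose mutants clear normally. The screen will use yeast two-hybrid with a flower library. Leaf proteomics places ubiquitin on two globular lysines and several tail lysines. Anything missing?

**Best answer**

Look at your rule for omitting a domain. It treats no effect from many edits together as no effect from any of them. But edits to one folded structure can work against each other, with one delaying destruction while the rest possibly make the protein unstable.

Your globular mutant might clear normally for that reason, in all ten lines. You would then cut out the region containing the controlling lysine, and might lose the interaction you want. The cause is unproven and the masking is documented in only one histone, but your whole screen depends on this choice.

Don't omit a domain because its block disappears, since one of those same substitutions could stabilize the protein alone. Add the two reported globular sites as singles and as a pair. Measure their starting abundance, and the block's, against wild type before removal begins. A weak signal makes disappearance particularly uninformative, and a normal one is no guarantee. Score persistence in stage-matched cells, and keep the globular domain in your bait while its role remains unresolved.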